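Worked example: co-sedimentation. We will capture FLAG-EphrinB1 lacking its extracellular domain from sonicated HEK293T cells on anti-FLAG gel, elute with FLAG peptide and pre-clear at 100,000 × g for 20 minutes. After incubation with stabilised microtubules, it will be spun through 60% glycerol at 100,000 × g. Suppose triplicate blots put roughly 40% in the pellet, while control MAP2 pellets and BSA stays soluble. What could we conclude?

The blot tells me how much FLAG-tagged protein reached the bottom of the tube, so I need to ask what could carry it there if it had no affinity for microtubules. MAP2 shows that the polymer binds a known partner and pellets, while BSA argues against trapping or carry-over of supernatant. Neither tells me how EphrinB1 behaves alone.

My first thought is aggregation, especially as removing the extracellular domain presumably leaves the hydrophobic transmembrane helix. However, the input has already stayed in the supernatant at 100,000 × g, and it must now cross a cushion roughly ten times as viscous as water. Aggregates or sonicated membrane vesicles small enough to survive the first spin are unlikely to manage that. To explain the result, about two fifths of the cleared protein would have to form large new aggregates during incubation. I would expect some background, but consider that much less likely unless the assay sharply changes the buffer or dilutes out a solubilising detergent. Without binding, I would expect mostly soluble protein and a faint pellet band.

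I also wonder what came off the gel with it. A single FLAG capture from human cells can retain partner proteins, and one of those could bridge EphrinB1 to microtubules. Because a blot can detect very little protein, a modest amount of partner could suffice. That limits what I can say about the contact, although it would still be an association.

I would conclude that truncated EphrinB1 co-sediments with stabilised microtubules, most likely through a real association in vitro, which may be direct or indirect. I would run an identically incubated tube without microtubules to measure self-pelleting and subtract it before quoting 40% as the bound fraction. The result does not establish an affinity or show that full-length EphrinB1 binds microtubules in cells.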